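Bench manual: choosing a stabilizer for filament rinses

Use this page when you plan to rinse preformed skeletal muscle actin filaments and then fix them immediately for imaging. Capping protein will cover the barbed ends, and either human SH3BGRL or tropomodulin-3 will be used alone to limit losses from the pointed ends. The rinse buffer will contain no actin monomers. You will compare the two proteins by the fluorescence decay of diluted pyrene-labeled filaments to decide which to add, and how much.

The ordinary dilution comparison is the right basis for this choice. It gives the wrong ranking when the goal is to block growth. On purified skeletal muscle actin, SH3BGRL inhibits pointed-end growth at concentrations around two orders of magnitude below those that slow shrinkage, while tropomodulin-3 needs about the same amount for each. A monomer-free rinse followed by fixation has no growth stage, however, so protection against subunit loss is all that counts.

1. Polymerize 10 µM actin, 20% pyrene-labeled, with 0.1 µM capping protein. Blocking the fast barbed ends lets the signal report what happens at pointed ends.

2. Incubate portions with a dose series of each protein, and keep one portion without either as the reference. Extend the SH3BGRL series much higher, because it takes roughly 60 times as much as tropomodulin-3 to protect these filaments.

3. Dilute to 0.5 µM actin in the rinse buffer, keeping each test protein at its intended final concentration. Start recording promptly, since subunit loss begins on dilution.

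4. Fit an exponential decay to each trace and divide its rate by the reference rate. This puts both proteins on a common scale of protection.

5. Plot relative rate against concentration and find the dose giving half-maximal inhibition. Log it as the depolymerization midpoint, so that later readers know what it describes.

6. Take the ranking at face value. A protein that needs a high dose in this assay really does need a high dose to protect shrinking filaments, whatever the molecular reason.

7. Select the protein that gives adequate protection at a convenient concentration, normally tropomodulin-3. Include it in every rinse at a dose near the plateau of its curve, so that rinsing does not wash the protection away, and proceed to fixation.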